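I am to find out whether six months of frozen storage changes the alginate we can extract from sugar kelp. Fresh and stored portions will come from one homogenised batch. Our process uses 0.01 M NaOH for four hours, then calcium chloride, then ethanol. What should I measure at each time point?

Differences between plants would be my first worry, but the single mixed batch removes them. What bothers me is treating everything that leaves solution as one substance, since other contributors swell such totals. Sludge tests overstate biodegradation this way: polymer carbon disappears without being consumed, probably by sticking to solids.

My equivalent is the calcium pellet. Its weight would run high, and a real alginate loss could hide beneath the other solids. After alkali this weak, it can hold more fucose than mannuronic acid and overstate alginate severalfold, perhaps tenfold.

So I'll weigh and hydrolyse both precipitates each time, as alginate can turn up in the ethanol one. I'll measure fucose, mannuronic acid and guluronic acid, with a known alginate for recovery. My storage comparison will use the corrected sum of the two acids, times 0.907, per gram of dry kelp.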